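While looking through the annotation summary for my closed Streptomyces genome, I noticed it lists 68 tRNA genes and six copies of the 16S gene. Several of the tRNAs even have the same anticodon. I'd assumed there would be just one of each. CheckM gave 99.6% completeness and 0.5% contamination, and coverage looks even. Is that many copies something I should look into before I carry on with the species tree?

No, those counts are normal for Streptomyces, and you can carry on with the tree. Six rRNA operons and roughly 60 to 80 tRNA genes are typical, and S. coelicolor also has six operons. Bacteria commonly carry several tRNA genes with the same anticodon, and multiple rRNA operons help them make ribosomes quickly. Your CheckM scores and even coverage fit a sound assembly.

For the species tree, I'd use single-copy core genes, for example with GToTree or autoMLST, because 16S separates Streptomyces species poorly. The extra copies won't enter that analysis. If you also want a 16S tree, align your six copies, use the most common version and state that in your methods. A few base differences between them are normal.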